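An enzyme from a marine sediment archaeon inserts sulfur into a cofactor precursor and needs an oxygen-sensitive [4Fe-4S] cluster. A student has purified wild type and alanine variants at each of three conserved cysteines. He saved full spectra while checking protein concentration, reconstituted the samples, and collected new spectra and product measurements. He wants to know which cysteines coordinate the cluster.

**1. If a reconstituted variant looks normal and keeps about two-thirds of its activity, is that cysteine ruled out?**

No. Abundant iron and sulfide without oxygen can probably load a site that holds its cluster poorly in cells or air. This behavior is known from few proteins, and many others are inactivated by one substitution, so he must check his own.

**2. Which of his existing data could reveal a hidden defect?**

The first spectra could, provided they were taken promptly with matched air exposure. He should divide each variant's A410/A280 by that of wild type, then repeat the calculation for the desalted, reconstituted samples. A value rising from around one-half to nearly one would indicate a defect concealed by reconstitution.

**3. What else does he need to assign the ligands?**

He needs every double variant and the triple, which is his candidate negative control. After identical reconstitution, activity at equal loading should fall progressively toward background. Folding checks guard against structural damage, while EPR with iron and sulfide analysis establishes cluster type.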